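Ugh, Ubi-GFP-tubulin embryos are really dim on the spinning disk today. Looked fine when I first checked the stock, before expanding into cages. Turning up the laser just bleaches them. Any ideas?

My first bet is that the cage mothers carry fewer copies of the transgene. Early embryo fluorescence is maternal, so a floating balancer or stray nontransgenic flies can dilute it during expansion. The quickest test is to mount embryos from the original stock and the cage side by side, at the same stage, using your original settings.

If only the cage embryos are dim, especially if brightness varies, check the adults for balancer markers and GFP, then restart from bright homozygotes. If they're uniformly dim and the genotype is right, check whether the stock was at 18°C and the cages are at 25°C. Some Ubi transgenes give more protein at 18°C, so test yours with a small cage of flies reared there. Match the other original conditions and give young females fresh yeast paste for two or three days.

If both are dim, try a fluorescent slide or another trusted GFP sample. A weak signal there points to the microscope, so check the emission filter, camera gain and binning, and clean the objective. Otherwise, suspect mounting. Dechorionate fully, glue the embryos directly to a number 1.5 coverslip, and cover them with halocarbon oil.

To get data today, turn the laser back down, use 2 × 2 binning and 200 to 400 ms exposures, and take fewer slices. Choose embryos in cycles 10 to 13, when the spindles lie just beneath the surface.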